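A dark spot on an S9.6 antibody blot is meant to show DNA:RNA hybrids, yet double-stranded RNA alone can produce one. Researchers therefore digest that RNA away and count only signal that a hybrid-specific enzyme removes. In general, a detector that accepts two materials overreports either one until they are distinguished.

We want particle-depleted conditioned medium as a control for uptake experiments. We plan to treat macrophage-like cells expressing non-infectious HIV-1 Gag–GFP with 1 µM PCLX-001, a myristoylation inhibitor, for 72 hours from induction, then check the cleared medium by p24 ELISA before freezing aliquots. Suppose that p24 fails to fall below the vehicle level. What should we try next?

This check also relies on an antibody with two things to bind. Particles are our hybrids, and soluble Gag is our double-stranded RNA. The reading will exaggerate the particles remaining, tempting us to discard useful medium or add more drug. Our two materials are the same protein, so we separate them by sedimentation instead of digestion.

Successful inhibition in this line can give about threefold more p24 with no detectable particles, apparently because unassembled Gag is released in solution.

1. Stay at 1 µM and check viability, because 2 µM is toxic.
2. Clear treated and vehicle media at 3,000 g for 10 minutes.
3. Pellet through 20% sucrose at 120,000 g for one hour at 4°C, and blot equal proportions.
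4. Spike another treated sample with vehicle medium before spinning, which should restore the band.
5. If only the unspiked treated pellet is blank, label the medium particle-depleted but still Gag-containing.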